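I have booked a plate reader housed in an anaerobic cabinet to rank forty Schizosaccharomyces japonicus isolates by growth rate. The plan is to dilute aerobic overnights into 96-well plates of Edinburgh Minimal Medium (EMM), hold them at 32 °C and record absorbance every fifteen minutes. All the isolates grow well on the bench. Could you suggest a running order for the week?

Give your first plate to testing the medium. Anaerobic growth in EMM can be about as fast as aerobic growth at 37 °C, yet failure in EMM has been reported too. The discrepancy is unexplained, so a warmer reader is no guarantee.

1. Raise a wild-type reference overnight in air at 30 °C, separately in EMM and yeast extract with supplements (YES).
2. Passage each in the cabinet, in the matching deoxygenated medium, until exponential growth ends. Wells seeded straight from air would partly report growth on stored sterols and unsaturated fatty acids.
3. Seed the trial plate and read it at 32 °C, with a duplicate in air. Anaerobic YES is the positive control. Add S. pombe wells, which should stall unless oxygen is entering.
4. Keep EMM if growth is sustained. If only the anaerobic EMM wells of your reference fail, adopt a tested substitute, either YES or buffered yeast nitrogen base with glucose, adenine, uracil, histidine and leucine. S. japonicus needs no added sterols.
5. Passage all forty isolates likewise, and rank their exponential slopes of ln(blank-corrected absorbance) against time.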